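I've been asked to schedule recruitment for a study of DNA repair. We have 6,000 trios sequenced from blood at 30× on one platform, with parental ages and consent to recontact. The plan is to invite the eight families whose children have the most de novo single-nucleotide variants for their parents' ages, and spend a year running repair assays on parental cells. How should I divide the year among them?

Before drawing up a calendar, I should think about how a family gets on the list. We call something new because it is missing from a sample of its source. Whenever that sample has lost part of what the source passed on, old things get counted as new, and choosing the highest counts favours exactly those cases.

Our sample of each parent is blood. If a clone with a deletion has taken it over, variants on the deleted haplotype almost disappear from the reads, and a child who inherited them gains hundreds of apparent mutations. I could spend months looking for a repair defect in a family with an ordinary germline.

An extreme count often arises this way, even after standard filtering, so the first slot goes to analysis. I'll plot each candidate's calls by position. Wherever they gather in one region, I'll compare each parent's ratio of heterozygous to homozygous genotypes with other samples, and look for stray alternate reads in the parent who has lost heterozygosity. Then I'll mask that region and see whether the remainder fits the parents' ages. After removing artifactual and poor-quality trios, I'll refit the age model, since inflated counts can hide real outliers. I'll allocate assay months only to families whose excess is spread across the genome and phases disproportionately to one parent.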